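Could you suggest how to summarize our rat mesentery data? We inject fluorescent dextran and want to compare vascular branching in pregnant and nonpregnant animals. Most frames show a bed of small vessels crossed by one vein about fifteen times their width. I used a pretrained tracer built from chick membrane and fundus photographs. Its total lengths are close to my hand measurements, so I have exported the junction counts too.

That wide vein needs attention first. A tracer trained elsewhere may draw it as a mesh and mark forks repeatedly, multiplying junctions while barely changing length. This is a concern in skinfold images, and mesentery needs its own check.

In both groups, hand-mark forks along the vein and in a fine-vessel patch, with the overlay hidden and a fixed capillary rule. Then zoom in, expecting one centerline per vessel and one marker per fork. Compare automated/manual ratios. If false junctions are common or differ between groups, count manually, because dilation in pregnancy could pass for branching.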